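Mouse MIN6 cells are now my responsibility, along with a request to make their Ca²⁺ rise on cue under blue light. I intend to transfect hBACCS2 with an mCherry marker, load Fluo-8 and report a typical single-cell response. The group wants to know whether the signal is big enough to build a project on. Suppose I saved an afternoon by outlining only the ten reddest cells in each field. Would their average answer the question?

That quick average could make a usable tool look feeble. In the HIT-T15 β-cell line, transient hBACCS2 gives smaller responses as expression rises. Usable Orai is limiting in the bright cells, and co-expressing ORAI1 gets many cells responding across the range. MIN6 lies outside what is established, so I should treat the relationship as open and give redness no credit in advance.

My first recording can settle it. At 24–36 h I'll load 2.5 μM Fluo-8/AM in darkness, then illuminate at 488 nm and 0.2 Hz in room-temperature Ringer's with 2 mM CaCl₂. I'll outline faint and bright cells alike and take ΔF/F at 100 s. Silent cells stay in. Those with high resting Ca²⁺ or signals beyond the dye's range get tallied and dropped.

Then I'll plot each response against mCherry. If MIN6 shares the problem, I expect a downward slope, and my next transfection will compare hBACCS2-IRES-ORAI1-IRES-mCherry with the actuator alone. Otherwise I'll keep my present plasmid and report the expression range that responds best.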